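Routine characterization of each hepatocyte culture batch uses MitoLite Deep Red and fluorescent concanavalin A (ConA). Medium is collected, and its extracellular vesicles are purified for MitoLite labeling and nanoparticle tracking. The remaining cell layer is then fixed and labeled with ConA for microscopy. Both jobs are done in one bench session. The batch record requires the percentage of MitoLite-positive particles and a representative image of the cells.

1. Run both stains on their normal schedules. MitoLite needs a head start when the same vesicles will receive ConA, which can otherwise largely mask it. Here ConA touches only the fixed cells, after the medium has been removed, so no delay is required.
2. Read unstained vesicles and a dye-only blank, because background particles would inflate the count.
3. Divide the MitoLite-positive concentration by the scatter concentration and multiply by 100, so batches with different yields can be compared.
4. File that percentage with the cell image to complete the record.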